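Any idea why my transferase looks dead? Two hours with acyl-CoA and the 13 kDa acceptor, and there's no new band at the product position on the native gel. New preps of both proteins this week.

My first suspect is the new acceptor prep, although the gel could also be hiding a successful reaction. The quickest test is to cross old and new enzyme with old and new acceptor, if you have any left, alongside a control without acyl-CoA. Also get intact masses of the acceptor before and after reaction. These are the causes I would consider:

1. The acceptor is not in the form the enzyme needs. Carrier proteins can emerge from E. coli already modified, or lacking a required prosthetic group. Compare its mass with the predicted value and its migration with the old batch. Depending on the result, express it in a strain lacking the modifying enzyme, or install the missing group (with Sfp and CoA for an apo acyl carrier protein).
2. The product is comigrating with the starting material. A small, neutral acyl group may barely shift it on a native gel unless it masks a charge. If the mass increases, the enzyme is fine. Try a 15 to 20% gel, adding 0.5 to 2.5 M urea for an acyl carrier protein. For a GcvH-like acceptor, also quench an aliquot in SDS loading buffer and run 12% SDS-PAGE beside unreacted protein, looking for a lower band. Mass predicts mobility badly for small acidic proteins, and octanoylated E. coli GcvH runs visibly faster than apo despite gaining only 126 Da. Other acceptors or acyl chains may not shift this way.
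3. The enzyme prep is inactive or inhibited. Check that it is full length and stays soluble after spinning, desalt both proteins to remove imidazole and excess salt, and restore any required cofactor. If only the old enzyme works, purify again quickly in the cold and freeze aliquots in 10% glycerol.
4. The acyl-CoA or product has hydrolysed. Thioesters suffer at alkaline pH and with DTT. Use fresh acyl-CoA, work at pH 7 to 7.5, and substitute TCEP.

For the repeat, try 20 µM acceptor, 200 µM acyl-CoA and both 0.5 and 5 µM enzyme, sampling at zero, 15 minutes and two hours. Include an authentic product lane if possible. Without mass spectrometry or old stocks, measure acceptor-dependent CoA release with DTNB in reductant-free buffer, subtracting the signal from the proteins' own thiols.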